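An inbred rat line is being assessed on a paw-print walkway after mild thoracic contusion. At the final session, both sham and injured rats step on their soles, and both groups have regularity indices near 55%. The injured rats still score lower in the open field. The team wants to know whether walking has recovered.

**1. Do the matching indices establish recovery?**

No. These shams already step irregularly, which can hide an added deficit, as happens in A/J mice.

**2. What should the team measure instead?**

They should try girdle support, calculated as 100 × time on only both forepaws or only both hindpaws / time analyzed, followed by four-paw support. Weight sharing can change even when step order is poor.

**3. Can they assume this works in rats?**

No. The evidence is limited to mice, so they should pilot it against same-line shams, using two-sided tests and adjusting for speed.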